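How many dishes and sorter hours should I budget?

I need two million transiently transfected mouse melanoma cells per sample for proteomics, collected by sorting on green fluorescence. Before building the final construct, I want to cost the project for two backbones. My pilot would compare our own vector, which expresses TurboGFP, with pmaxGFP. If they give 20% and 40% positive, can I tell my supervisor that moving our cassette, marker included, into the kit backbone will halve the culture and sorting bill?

The usual calculation divides the cells needed by each plasmid's positive fraction, but here it credits the backbone with an advantage that includes the fluorescent protein. In transiently transfected B16 mouse melanoma cells, the kit GFP gives higher brightness and percent positive than TurboGFP. Move your cassette over and TurboGFP goes with it, so the promised saving could disappear. A sorter collects cells above a threshold, and dim expressers go to waste even though they took up DNA.

Get your budget figures this way.

1. Clone your exact TurboGFP insert into the kit backbone in place of its GFP. This is the essential step, because both candidates then carry the marker you will actually sort on.

2. Prepare six-well dishes at 50 to 80% confluence for those two plasmids, original pmaxGFP and a nonfluorescent plasmid.

3. Per well, combine 2 μg DNA and a fixed dose of 2 to 5 μg PEI in 250 μl serum-free DMEM. Leave for 15 minutes at room temperature, aspirate the culture medium, add the mixture dropwise, and follow with 2 ml complete medium.

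4. Read at 48 hours on the sorter you intend to use. Select intact cells, place the gate using the nonfluorescent control, and note percent positive and mean intensity of positives.

5. View the histograms. If the positives trail into the negatives, your yield is sensitive to marker brightness.

6. For each TurboGFP plasmid, calculate input cells = cells required ÷ (positive fraction × sort recovery). With 20% positive and an assumed 50% recovery, you would need 20 million. Divide by cells per dish for dishes, and by cells sorted per hour for booking time.

The backbones can prove about equal once their inserts match. Give your supervisor the two costs from step 6, and keep your present vector unless that difference pays for the move.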